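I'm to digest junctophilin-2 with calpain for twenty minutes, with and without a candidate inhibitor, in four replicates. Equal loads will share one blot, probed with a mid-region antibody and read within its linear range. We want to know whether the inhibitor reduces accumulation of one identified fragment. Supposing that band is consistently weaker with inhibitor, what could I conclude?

I'll be judging cleavage through an antibody, and antibodies can give very different signals per molecule for a protein and its pieces, even when all contain the epitope. My fragment might well blot faintly beside its parent, in which case its share of the lane would understate its abundance.

To mislead me, though, that bias needs a comparison between different forms. I'm comparing one fragment with itself. Whatever its response per molecule, the same factor multiplies both readings and cancels in their ratio.

So I could conclude that less of this fragment accumulates with inhibitor. I'll run the blot as planned and report the treated band relative to the untreated one.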